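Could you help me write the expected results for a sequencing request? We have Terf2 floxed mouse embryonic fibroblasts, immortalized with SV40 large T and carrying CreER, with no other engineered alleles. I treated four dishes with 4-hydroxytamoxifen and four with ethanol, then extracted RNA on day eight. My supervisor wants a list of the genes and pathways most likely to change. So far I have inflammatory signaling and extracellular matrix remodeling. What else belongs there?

Put Cdkn1a and p53 signaling near the top, both going up. Add Mdm2, with less confidence about how far it rises, and expect proliferation to stop.

These are easy to leave out because large T inhibits p53. However, your cells still have the gene. Days of signaling from many uncapped telomeres probably activate more p53 than large T can restrain.

To check the prediction:

1. Measure Cdkn1a and Mdm2 by quantitative PCR against the ethanol dishes. The evidence is too limited to promise a fold change, and large T may still dampen the response.
2. In parallel dishes, blot for loss of TRF2 and its partner RAP1. Plate a colony assay to detect cells that escaped deletion, since their growth would dilute the signal.
3. Rank the sequencing results and test for enrichment of the Hallmark p53 set and a senescence set.
4. See whether Mdm2 and Gdf15 agree with Cdkn1a, which can also rise without p53.

Complete these checks before explaining any unchanged pathway by p53 inactivation.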